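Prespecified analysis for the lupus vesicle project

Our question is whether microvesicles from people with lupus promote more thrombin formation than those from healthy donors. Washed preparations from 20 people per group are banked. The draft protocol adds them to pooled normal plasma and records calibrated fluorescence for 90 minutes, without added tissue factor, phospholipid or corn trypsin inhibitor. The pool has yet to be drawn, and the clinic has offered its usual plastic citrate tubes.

Healthy-donor vesicles, a very weak trigger, must here act alone in plasma whose tissue factor pathway inhibitor (TFPI) is intact. The draft's omissions are correct, but many reference curves would still be late, erratic and incomplete, with inflated peaks and no calculable endogenous thrombin potential. We therefore make two amendments.

First, and most importantly, we will neutralize TFPI with inhibitory anti-human TFPI antibodies, incubating thawed plasma for 15 minutes at 37°C. Titration against weak samples and blanks will begin at 100 µg/mL. Calibrators will use identically treated plasma.

Second, the pool will be drawn into Sarstedt Monovette 0.106 M citrate tubes, chosen for low contact activation. Nothing in these wells suppresses contact activation acquired during collection, so it could appear as signal. Evidence on tubes is indirect, and the clinic's may be substituted if testing shows equally flat treated blanks.

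Analysis will begin only once blanks remain flat and healthy curves return to baseline. We will compare groups by peak thrombin, and conclusions will concern isolated vesicles rather than coagulation in patients' own plasma.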